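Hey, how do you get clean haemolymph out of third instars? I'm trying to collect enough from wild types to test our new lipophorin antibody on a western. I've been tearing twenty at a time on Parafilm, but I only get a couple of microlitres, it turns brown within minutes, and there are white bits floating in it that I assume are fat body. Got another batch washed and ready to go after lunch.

Bleed them into cold buffer containing phenylthiourea (PTU), then spin out the debris. The browning is melanisation, which crosslinks proteins, and the white bits are almost certainly fat body. A couple of microlitres isn't unusual when it's drying on Parafilm, and it's plenty, because lipophorin is very abundant.

1. Chill some PBS with protease inhibitors and about 1 mM PTU, diluted from a 100 mM stock in ethanol. PTU is toxic, so weigh it carefully.
2. Blot the larvae dry and put 50 µl of buffer in a dish or on Parafilm over ice. If they'll be waiting long, keep them on damp tissue and rinse again before starting.
3. Hold each larva in the drop and make one small nick in the cuticle near the head with fine forceps. Let it drain for several seconds without squeezing, then remove it. Wide tears are what release the fat body. Aim for twenty larvae within ten minutes.
4. Spin at about 1,000 g for five minutes at 4°C to remove haemocytes, then spin the supernatant at top speed for ten minutes. Fat body can float, so pipette from beneath any white film. Lipophorin stays in solution at these speeds.
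5. Add reducing sample buffer straight away, heat at 95°C for five minutes, and freeze whatever you don't load.

For the first blot, try about 0.25, 1 and 2 larval equivalents on a 4 to 12% or similar gradient gel. The precursor is cleaved, so expect roughly 75 kDa for ApoLII or 250 kDa or more for ApoLI, depending on your antigen. The large one does best with a long wet transfer.

If there's no PTU around this afternoon, work quickly on ice with five larvae at a time, spin briefly and get each lot straight into sample buffer. Should you later need undiluted haemolymph, nick the larvae and spin them gently in a pinholed 0.5 ml tube nested inside a 1.5 ml tube.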